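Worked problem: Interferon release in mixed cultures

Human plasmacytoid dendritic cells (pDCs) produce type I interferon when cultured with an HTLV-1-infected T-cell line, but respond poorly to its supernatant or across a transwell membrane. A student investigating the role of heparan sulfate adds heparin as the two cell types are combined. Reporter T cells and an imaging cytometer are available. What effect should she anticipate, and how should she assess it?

She should anticipate stronger sensing. Competition is a reasonable expectation for free virions, but here the virus lies within a surface matrix called viral biofilm. This probably protects it from competitors, while multivalent heparin bridges matrix and pDC. The mechanism is inferred and the supporting evidence limited, so the effect size must be established by titration.

Mix about 20,000 cells of each type at several heparin doses, including zero and 50 U/mL. Measure interferon after 20–24 hours, comparing within one donor and line. In parallel low-adherence wells, use fluorescent infected cells, harvest gently at 4–5 hours, fix, and stain for CD123. Image about 8,000 events and calculate:

Conjugate frequency = verified conjugates / (verified conjugates + single pDCs + single infected cells).

Increases in both readouts support adhesion, provided heparin leaves the response to a soluble TLR7 agonist unchanged. The envelope's receptor-binding domain supplies an inhibition control. Repeating the stimulation with biofilm extracted without heparin tests whether the effect extends beyond cell pairing. Finally, measure transmission with the reporter cells, since it may remain unchanged even as interferon rises.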